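Two identity proteins mark pancreatic progenitors grown from stem cells. A dish can be rich in both yet yield few insulin-making cells, possibly because the cells have acquired a partly intestinal character. In general, reaching a milestone doesn't guarantee finishing.

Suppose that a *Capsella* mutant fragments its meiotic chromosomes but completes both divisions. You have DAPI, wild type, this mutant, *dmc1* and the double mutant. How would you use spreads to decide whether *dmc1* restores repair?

The tempting readout, whole chromosomes, can be taken before their hardest test, and early readouts include eventual failures.

| Part | Pancreas | Meiosis |
|---|---|---|
| Milestone | Both markers | Whole univalents |
| Later demand | Making insulin | Staying whole without a sister |
| Overestimate | Usable cells | Repair |

Arabidopsis univalents can look intact while broken, probably because cohesion holds the pieces until sisters part. Suspect the same in *Capsella*, and test it by scoring the divisions separately.

Let anaphase II to early telophase II decide. Count fragments and bridges in about 50 such cells from each of the four genotypes, across several plants. Accept repair only if breaks are shown to form and fragmentation stays near the *dmc1* level. Then count seeds per fruit, which should approach the *dmc1* value if rescue is complete.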